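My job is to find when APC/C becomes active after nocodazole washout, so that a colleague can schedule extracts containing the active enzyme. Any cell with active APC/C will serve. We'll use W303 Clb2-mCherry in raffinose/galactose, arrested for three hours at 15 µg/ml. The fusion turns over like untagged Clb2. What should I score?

The tag might have slowed destruction, but its normal turnover disposes of that.

Falling Clb2 is an output reachable by two routes, which misleads whenever it is credited to just one. After this washout, many cells start degrading it before Mad2 leaves the kinetochores, probably because the arrest grows unstable as attachment proceeds. Calling them recovered would overcount checkpoint satisfaction.

My colleague's question makes no claim about attachment, though. Slipping and satisfied cells both have active APC/C, and both belong in the count. Sorting them couldn't change the harvest time.

Clb2 alone will do. I'll average the background-subtracted signal across mother and bud, smooth it, find each sustained decline, and recommend the window in which the most cells are degrading it.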